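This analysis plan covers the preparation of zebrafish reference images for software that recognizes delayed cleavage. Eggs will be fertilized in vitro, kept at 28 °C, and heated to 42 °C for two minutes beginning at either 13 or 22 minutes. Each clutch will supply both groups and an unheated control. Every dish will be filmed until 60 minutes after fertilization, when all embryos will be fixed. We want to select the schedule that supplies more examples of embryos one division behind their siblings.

The natural first choice is the schedule with the larger fraction of clean stalls, and we will use that criterion.

It misleads when embryos must go on developing. Stalling does not predict later health, which depends on the stage heated and is best between pronuclear fusion and first prophase, at roughly 18 minutes. Here development ends with fixation at one hour, and the stall itself is the product. Later deformity or death cannot affect the image collection, so no search for a better-tolerated stage is needed.

An observer unaware of treatment will compare each group with its controls at 35–45 and 50–60 minutes. A lag of one division at either the one-cell or the two-cell stage will count as a success. Embryos with irregular furrows or acellular patches will count as failures and remain in the denominator.

For each group, we will divide successes by embryos treated. We will then calculate the difference between schedules within each clutch and report its mean and 95% confidence interval, treating clutches as the replicates. We will adopt the more productive schedule, or the more convenient one if neither is clearly ahead.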